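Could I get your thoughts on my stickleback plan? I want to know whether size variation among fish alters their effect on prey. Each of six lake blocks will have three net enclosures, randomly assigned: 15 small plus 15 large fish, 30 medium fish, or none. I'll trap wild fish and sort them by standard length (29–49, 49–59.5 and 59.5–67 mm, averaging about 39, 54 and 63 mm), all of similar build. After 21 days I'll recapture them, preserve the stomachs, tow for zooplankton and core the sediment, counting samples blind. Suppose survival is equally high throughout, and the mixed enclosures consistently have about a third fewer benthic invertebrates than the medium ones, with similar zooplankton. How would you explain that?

Stocking by head count works for fish of similar size, where equal numbers imply equal biomass. Your fish differ widely, and mass rises roughly with length cubed, so the mixed enclosures could simply hold more predator. Their similar build lets us check: the average of 39³ and 63³ is about 155,000, against 157,000 for 54³. Biomass therefore matches within roughly 2%, and the spread within classes barely changes that. Scaling appetite to mass to the three-quarter power puts the mixed group's demand roughly 5% lower. Both differences are small and in the wrong direction to explain a third fewer invertebrates, and equal survival preserves the match.

I would read this as a real effect of size structure, most likely because diet changes with size. Larger stickleback can handle bigger benthic prey and tend to feed more on the bottom, and your large fish make up roughly 80% of the mixed biomass. Small fish eat more per gram and could keep zooplankton consumption similar. Check whether the large fish's stomachs hold disproportionately more benthic prey, and whether those taxa are the ones depleted in the cores. The fishless enclosures will show whether similar zooplankton means equal predation or little predation in either treatment.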